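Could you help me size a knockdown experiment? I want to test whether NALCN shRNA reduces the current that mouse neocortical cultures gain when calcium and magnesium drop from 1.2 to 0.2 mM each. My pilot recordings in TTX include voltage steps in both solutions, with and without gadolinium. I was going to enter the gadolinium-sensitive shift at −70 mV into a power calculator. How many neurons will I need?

Change the endpoint before calculating a sample size. Dropping divalents can activate a voltage-dependent outward current that gadolinium also blocks. At −70 mV it may cancel much of NALCN's contribution, and extra neurons cannot correct that.

1. At each pilot voltage, subtract the divalent response in gadolinium from the response without it, using traces without leak subtraction. Call this D(V). Reversal far negative to 0 mV signals mixed currents.
2. Use D(−100), where the outward component appears smallest, provided D(V)/V flattens there. Otherwise, consider the endpoint unresolved and pilot more negative steps.
3. For 80% power at a two-sided 5% level, start with about 16 × (SD/δ)² neurons per group. SD describes D(−100), and δ is the smallest reduction worth detecting. Allow extra for clustering by culture.
4. Express the resting gain as 0.7 × D(−100), assuming reversal at 0 mV, and show D(−70) too.

That conversion is approximate and sets no ceiling. It treats NALCN as ohmic, although the channel can lose conductance when hyperpolarized in cell lines, which would make it read low. Your knockdown will test whether other gadolinium targets inflate it.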